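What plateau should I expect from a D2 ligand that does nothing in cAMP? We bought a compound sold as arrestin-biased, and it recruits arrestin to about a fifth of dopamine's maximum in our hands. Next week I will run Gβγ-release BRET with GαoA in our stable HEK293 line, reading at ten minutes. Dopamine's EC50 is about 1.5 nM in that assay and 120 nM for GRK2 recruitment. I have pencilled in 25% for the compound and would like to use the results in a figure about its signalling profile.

Change your prediction to a full-height curve, about 95-100% of dopamine. D2 can couple to GαoA so efficiently that slight receptor activation saturates the sensor, even with a ligand that looked inactive in cAMP. Nudging a low maximum upwards can leave you short by tens of percentage points. I would proceed as follows.

1. Gauge amplification from dopamine's potency. Your eightyfold gap between GαoA and GRK2 points to plenty of spare receptors, which is the reason to expect a full response.

2. Titrate up to about 10 µM and leave the fitted maximum free. A weak agonist's EC50 usually moves less between assays than dopamine's, so don't assume it will gain eightyfold too.

3. Put aripiprazole on the plate. If this weak partial agonist reaches dopamine's top, your plateaus cannot rank efficacy. Experience is mixed across labs, and lower expression, earlier reads or native tissue may bring partial responses back, so do make this check.

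4. Take the efficacy ranking from Gαi1 activation or arrestin recruitment. Use one read time throughout, since binding kinetics can imitate bias. Keep GRK2 levels consistent, because overexpression can raise arrestin recruitment about threefold.

5. Fit each pathway globally to the operational model, Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists.

6. Within each pathway, subtract dopamine's log(τ/KA) from your compound's. Call the compound biased only if these differences differ significantly between pathways. Full GαoA activation with weak arrestin recruitment can be entirely unbiased, and a flat cAMP curve leaves bias against that pathway unquantified.

7. Repeat the comparison with a second G protein, such as Gαi1, before labelling your figure. Apparent bias relative to GαoA may not carry over.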